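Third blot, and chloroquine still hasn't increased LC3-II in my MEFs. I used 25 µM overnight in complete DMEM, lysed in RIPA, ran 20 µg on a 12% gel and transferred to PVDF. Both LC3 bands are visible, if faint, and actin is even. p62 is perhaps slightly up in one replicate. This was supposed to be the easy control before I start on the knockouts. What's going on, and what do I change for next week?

Most likely the chloroquine block is weak, since p62 barely moved either. Uptake falls as medium acidifies overnight, and 25 µM can be marginal. Make fresh chloroquine diphosphate in water and treat subconfluent cells with 50 µM for four hours in fresh medium. Alongside, run 100 nM bafilomycin, and EBSS with and without bafilomycin for two hours.

Faint bands also suggest poor LC3 recovery. Lyse directly in hot SDS sample buffer, load 30 µg on a 15% gel, and transfer to 0.2 µm PVDF with 20% methanol.

If only bafilomycin works, use it for the knockouts. If only starvation plus bafilomycin works, basal flux is low. If nothing does, try another LC3B antibody. Before lysing, look for vacuoles in the chloroquine wells, a free check that the drug got in.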